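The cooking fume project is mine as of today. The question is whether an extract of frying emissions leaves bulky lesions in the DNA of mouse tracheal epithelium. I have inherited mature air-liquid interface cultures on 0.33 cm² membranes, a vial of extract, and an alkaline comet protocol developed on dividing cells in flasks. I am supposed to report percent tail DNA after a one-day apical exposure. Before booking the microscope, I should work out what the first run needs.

The drugs that expose bulky lesions in a comet assay can also put breaks into the controls. Hydroxyurea and cytarabine stop repair gaps from closing, and differentiated bronchial tissue tolerates less of them than monolayers do. The familiar 1 mM/10 µM could therefore bury a modest fume effect in background. Dropping both could give me a false negative too.

So I will aim at quarter strength, 0.25 mM/2.5 µM, beneath the membrane for the whole day. That figure has thin support and comes from bronchial cultures, so I must check it in mouse trachea.

I will set hydroxyurea at 1, 0.5, 0.25, 0.125 and 0 mM, with cytarabine always a hundredfold lower. After rinsing away mucus, I will apply vehicle or 25 µL of 7.5 µg/mL benzo[a]pyrene, roughly 0.57 µg/cm². Ethyl methanesulfonate would not help me choose, since it is positive without trapping.

Any pair that is cytotoxic, misses benzo[a]pyrene or drives vehicle tails past 20–30% is out. The extract comes afterward, with inhibited and uninhibited arms each judged against their own vehicle.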